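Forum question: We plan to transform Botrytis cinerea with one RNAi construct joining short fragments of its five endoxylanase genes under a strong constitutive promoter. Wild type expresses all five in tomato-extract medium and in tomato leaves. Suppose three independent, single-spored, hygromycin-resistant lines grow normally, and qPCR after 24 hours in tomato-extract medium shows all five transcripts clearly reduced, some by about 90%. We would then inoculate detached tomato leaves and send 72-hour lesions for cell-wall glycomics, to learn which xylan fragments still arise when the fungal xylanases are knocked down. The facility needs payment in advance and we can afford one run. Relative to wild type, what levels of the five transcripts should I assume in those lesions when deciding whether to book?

Your qPCR would show that the construct can silence all five genes in young mycelium in liquid medium. The glycomics depends on what happens two days later in a leaf, so I would ask what the culture supplies that the lesion does not.

Hygromycin keeps resistant nuclei in play, and there will be none in the leaf. Botrytis is multinucleate, but after single-sporing I doubt that untransformed nuclei would take over three separate lines within 72 hours. Three lines also make an insertion-site accident unlikely, and normal growth argues against general sickness lowering the transcripts.

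The tomato extract matters more. Besides imitating the host, it feeds the fungus soluble sugars, which tend to restrain xylanase transcription. In a lesion the fungus must digest intact walls, and induction can be much stronger and differently distributed among the genes. Expression in both settings does not mean equal expression. Meanwhile, your constitutive promoter has no reason to rise in step, and its output may fall in older hyphae.

The construct also divides its small RNAs among five targets, each represented by only a short fragment, so it may have little spare capacity. And xylanases help generate the sugars that regulate their own genes. Lowering them early could change induction or delay the infection, leaving some transcripts peaking when those of wild type are already declining. All three lines would share these weaknesses, so their agreement in culture offers no protection.

For booking, I would assume roughly wild-type levels, with uneven reductions at best and one or two transcripts possibly above wild type. I am fairly confident that the fivefold target set will not stay uniformly suppressed, though I cannot predict which genes will escape. Hold the payment, grow the 72-hour lesions, and freeze them for glycomics. Run qPCR for all five genes on part of that material against wild-type lesions, using fungal reference genes and primers outside the construct fragments. Book only if all five are strongly reduced there.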